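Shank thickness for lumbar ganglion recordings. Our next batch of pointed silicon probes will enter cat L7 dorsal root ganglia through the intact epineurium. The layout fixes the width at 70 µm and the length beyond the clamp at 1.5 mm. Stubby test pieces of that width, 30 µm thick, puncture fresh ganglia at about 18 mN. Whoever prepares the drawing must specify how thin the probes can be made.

1. Treat the tip as free, with effective length factor K = 2. Even a sharp point can skate on the rounded sheath, and the ganglion can roll after it catches. The customary pinned value, 0.7, can overstate the buckling load eightfold, so a severalfold margin on it is unreliable.

2. Take the puncture force F from pieces too stiff to buckle, because flimsy ones register only easy entries.

3. Calculate t = [12F(KL)²/(π²Ew)]^(1/3), with unsupported length L, width w and E = 169 GPa. Our values give about 26 µm, twice the pinned answer.

4. Update F for that thickness and recalculate, since puncture force depends on the section.

5. Add a separate margin for force scatter and fabrication tolerance. K = 2 is only the baseline, and performance right at that limit is untested.

6. If the section would do too much damage, shorten the shank or add a rib. Keep K = 2, because the tip can still slide.

7. Film repeated insertions into fresh ganglia at surgical angles while logging force, since flat phantoms can hide slipping. Bowing without an abrupt force drop indicates buckling.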